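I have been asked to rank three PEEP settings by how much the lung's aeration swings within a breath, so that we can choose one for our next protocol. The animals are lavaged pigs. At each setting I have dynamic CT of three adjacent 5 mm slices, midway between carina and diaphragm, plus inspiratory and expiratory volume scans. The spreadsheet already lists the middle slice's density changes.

I could just sort that column, but its two phases contain different tissue. Inspiration pushes lung caudally, and here pig lung gets denser towards the hila by about 3 HU/mm, despite what basal collapse might suggest. Denser tissue arrives and hides part of the fall, perhaps 5–15 HU. If travel varies with PEEP, close rankings could reverse.

I need the gradient first. After excluding large vessels and bronchi consistently, I will regress the three dynamic slices' inspiratory means on position to get g, positive cranially. Breath holds could distort that slope through extra recruitment.

Next I will deformably register expiration to inspiration, inspect the alignment and extract the mean caudal displacement d at every PEEP. I will examine ventral-to-dorsal bands too, expecting most movement in the middle third.

Then I can rank on observed change − g × d, taking inspiration minus expiration.

Labs disagree about the gradient and the correction lacks direct validation, so I will use our own slopes and check against tracked-tissue and fixed-plane changes in the volumes before recommending a setting.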